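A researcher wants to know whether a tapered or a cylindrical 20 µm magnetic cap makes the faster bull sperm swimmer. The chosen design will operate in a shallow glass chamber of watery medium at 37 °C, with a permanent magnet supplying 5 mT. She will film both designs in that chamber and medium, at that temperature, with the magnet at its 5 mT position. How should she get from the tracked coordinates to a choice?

Start by matching the recording conditions to the working conditions. Here they agree in medium, chamber, temperature and field, so the tracks directly represent performance in use.

To see why, let a swimmer beat f times per second and advance a distance d along its path per beat. In time t it covers L = fdt, giving a path speed v = L/t = fd.

For capped bull sperm, a static 5–10 mT field raises d about 1.6-fold without measurably altering f. A recording made without the field therefore gives about 1/1.6 of the guided speed, or roughly 40% too little.

Her recordings will be made at 5 mT, so d already has its working value for each cap. Multiplying by 1.6 would count the gain twice.

She can record three seconds at 500 frames per second, smooth the coordinates over about 0.1 seconds, and sum the successive displacements to obtain L. She should then compare mean L/t between designs, allowing for cell-to-cell scatter, and choose the faster cap from the uncorrected speeds.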